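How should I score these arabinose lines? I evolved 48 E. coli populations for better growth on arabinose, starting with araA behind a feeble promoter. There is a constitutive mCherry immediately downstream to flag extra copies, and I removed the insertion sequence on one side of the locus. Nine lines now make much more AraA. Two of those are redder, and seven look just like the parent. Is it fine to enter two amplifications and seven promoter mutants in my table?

That table could overcount promoter mutants and miss amplifications. Removing the insertion sequence closes only the easiest duplication route. Others need no repeat and can end before mCherry, however close it is, since mCherry contributes nothing to growth. Redness supports your two amplifications, but the seven remain unresolved.

Run qPCR on araA itself in clones from those lines, minimizing unselected growth because extra copies collapse. Subtract a distant single-copy gene's Ct from the araA Ct, then subtract the parent's difference to get ΔΔCt. With efficiencies near 100%, copies equal 2^(−ΔΔCt). Sequence those clones' promoters before labeling them.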